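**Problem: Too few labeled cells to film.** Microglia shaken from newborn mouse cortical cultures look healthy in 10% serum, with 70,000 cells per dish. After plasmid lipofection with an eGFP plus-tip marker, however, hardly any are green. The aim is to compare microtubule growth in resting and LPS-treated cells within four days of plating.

**Remedy:** Switch to single-stranded AAV-DJ carrying the marker under CBh. AAV is often dismissed as needing a week and a microglia-specific capsid, yet this stock capsid labels these cultures within 48 hours. Add 5 × 10^4 genomes per cell, here 3.5 µL at 10^12 genomes/mL, and film two days afterward. Low, uniform fluorescence is normal and suits tracking. Inflammatory markers should remain at baseline.

**Check:** Outcomes differ among laboratories. Test each lot for labeled fraction and trackable comets, and run inflammatory-gene qPCR against untreated cells.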